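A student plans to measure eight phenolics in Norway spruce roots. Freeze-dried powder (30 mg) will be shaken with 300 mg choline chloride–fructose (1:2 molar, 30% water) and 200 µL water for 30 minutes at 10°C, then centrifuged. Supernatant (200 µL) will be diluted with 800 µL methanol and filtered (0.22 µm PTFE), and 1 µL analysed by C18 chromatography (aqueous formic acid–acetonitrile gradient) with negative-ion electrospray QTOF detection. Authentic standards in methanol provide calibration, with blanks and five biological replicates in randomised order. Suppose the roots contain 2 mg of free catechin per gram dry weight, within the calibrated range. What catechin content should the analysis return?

Let's follow the catechin from powder to detector. Our 30 mg of root holds 60 µg. The solvent and added water make roughly 0.44 mL, giving about 135 µg/mL, or 27 µg/mL after dilution. We must calculate with that whole liquid volume, but liquid left in the pellet costs us nothing because we measure the concentration of an aliquot.

Could much catechin stay behind or be destroyed? Our mixture is nearly 60% water, so it is far less viscous than the neat solvent, and catechin is soluble at this level. Half an hour of shaking should release most of it from a fine powder. Oxidases can survive freeze-drying, but the cold and short exposure limit their action. Some binding to cell walls is plausible, while PTFE should retain very little from 80% methanol. We might expect losses of roughly 10–20%, whereas halving the result would take much stronger binding or oxidation than these conditions suggest.

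Then we have the mismatch between clean standards and samples rich in salt and sugar. We inject roughly 100 µg of choline chloride and fructose, which would seriously suppress ionisation if it reached the source with the catechin. However, both pass through C18 near the void, while catechin is retained and elutes later. The 1 µL injection also limits peak distortion. Coeluting root compounds or residual chloride could shift the response modestly, and diverting the early eluate to waste will help keep the source clean.

We should therefore expect close to 2 mg of catechin per gram dry weight, probably a little under, with roughly 1.6–2.1 mg/g a reasonable range. Spiking catechin before and after extraction would put numbers on recovery and ion suppression, but nothing here predicts a large bias.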